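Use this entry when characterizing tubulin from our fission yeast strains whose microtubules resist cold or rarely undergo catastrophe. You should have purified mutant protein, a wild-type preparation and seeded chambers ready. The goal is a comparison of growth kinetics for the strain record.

1. Establish which wild-type concentrations extend seeds, because the range depends on species, batch and buffer.
2. Titrate pure mutant from there to severalfold below the wild-type minimum. This step matters most, since a readily assembling mutant may polymerize in solution at routine loadings but behave well when dilute.
3. Measure several usable concentrations and fit speed = k × concentration − b. Comparing k reveals differences in apparent on-rate even if the ranges never meet.
4. If no dilution works, combine mutant and wild type 1:1 and compare with wild type at matching totals. Pick totals whose wild-type half is too dilute to grow, so that an inert mutant would give no extension.
5. Test the largest wild-type half alone. It must stay bare for blend growth to implicate the mutant. Blending has very little evidence behind it, so always check.
6. Repeat independently to confirm the result, and record mixed-sample rates under the blend's name, because one ratio cannot reveal the pure protein's kinetics.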